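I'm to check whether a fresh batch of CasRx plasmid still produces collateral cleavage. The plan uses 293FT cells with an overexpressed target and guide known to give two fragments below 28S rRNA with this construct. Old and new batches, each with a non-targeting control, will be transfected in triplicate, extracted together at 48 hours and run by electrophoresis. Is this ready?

Degradation during extraction is the obvious worry, but it would also show in the controls processed alongside.

More interesting is that one cleavage product stands in for a broad activity. That goes wrong when something can be active without making the product. It happens between orthologs: DjCas13d disturbs hundreds of genes yet spares rRNA, perhaps through substrate preference, and can look cleaner than hfCas13d. Such comparisons need a bystander fluorescent reporter.

Here, though, both tubes encode CasRx, under conditions where it makes these very fragments. There is no second enzyme to escape detection. I'll run the plan as written, and pass the batch if both fragments appear with the targeting guide, as with the old stock, and are absent from the controls.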